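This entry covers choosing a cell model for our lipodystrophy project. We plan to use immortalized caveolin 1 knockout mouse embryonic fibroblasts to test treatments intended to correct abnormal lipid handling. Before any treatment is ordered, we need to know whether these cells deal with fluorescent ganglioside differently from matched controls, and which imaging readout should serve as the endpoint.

1. Incubate both lines with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, then wash and chase for 1 hour. Some knockout lines build up added glycosphingolipid in late endosomes or lysosomes over this period.
2. Label parallel dishes for 15 minutes as a control. Used alone, this would miss the buildup.
3. Score live overlap with 20 nM LysoTracker Deep Red, blind to genotype. Not every lab sees the effect, so our stocks need their own test.
4. Adopt overlap as the treatment endpoint if knockouts exceed controls only after the long incubation.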